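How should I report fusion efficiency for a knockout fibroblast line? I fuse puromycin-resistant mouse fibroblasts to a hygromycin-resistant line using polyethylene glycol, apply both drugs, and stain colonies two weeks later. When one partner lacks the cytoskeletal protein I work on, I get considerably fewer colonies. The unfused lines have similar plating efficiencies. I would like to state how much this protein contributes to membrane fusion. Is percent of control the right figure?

Percent of control describes hybrid recovery, which is fusion multiplied by the chance that a fused cell founds a colony. A heterokaryon contains both resistance genes, yet it must still bring two chromosome sets through mitosis. Parental plating efficiency does not test that, and a normal partner need not rescue it.

Give the parents different cytoplasmic dyes and split each fusion mixture. Image one portion after a few hours, scoring the fraction of cells with both dyes in one continuous cytoplasm. Divide knockout by control to get F. Plate the other portion with and without drugs, calculate selected over unselected colonies with dilution corrections, and again divide knockout by control to get R. Include fusions with neither, one and both partners knocked out.

Base your membrane claim on F. If it is normal while R is low, the loss probably comes afterward, and R/F estimates relative outgrowth.

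This reasoning comes from fungal mating and predicts no particular effect size in fibroblasts. Use time-lapse imaging to see whether your heterokaryons actually stall.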